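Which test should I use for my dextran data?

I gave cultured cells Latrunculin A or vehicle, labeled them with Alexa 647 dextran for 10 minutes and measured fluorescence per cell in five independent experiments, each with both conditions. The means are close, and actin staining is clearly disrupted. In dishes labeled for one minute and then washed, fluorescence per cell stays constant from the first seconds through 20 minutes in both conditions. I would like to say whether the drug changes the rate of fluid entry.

Use an ordinary paired comparison of your 10-minute values.

A pulse of that length becomes misleading when cells expel tracer during labeling. S2R+ cells can shed about 40% within five minutes, and because Latrunculin A slows their exit as well as entry, a large uptake defect can vanish from the endpoint. Such cases call for a pulse of about a minute and a separate efflux measurement.

Your washed dishes already settle this. Newly internalized dextran stays put for longer than your whole pulse, with or without drug. There is no appreciable exit for the drug to block, so accumulated fluorescence divided by time gives the average entry rate. You do not need to redesign the assay.

Subtract background and calculate one mean per condition per experiment. Run a paired t test on the logarithms of those means, treating the five experiments as your replicates. Back-transform the mean difference and its 95% confidence interval to report a drug-to-vehicle ratio. A narrow interval around one supports little or no change in entry, while a wide one leaves the question open.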